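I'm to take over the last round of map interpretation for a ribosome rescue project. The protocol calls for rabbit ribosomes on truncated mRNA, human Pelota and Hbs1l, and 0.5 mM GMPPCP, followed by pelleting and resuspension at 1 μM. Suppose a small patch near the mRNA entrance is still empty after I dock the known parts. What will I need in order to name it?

I'll need the whole protocol, with each reagent listed at its most concentrated. The last buffer would make GMPPCP seem irrelevant, yet density resembling it can turn up at the latch in these samples. That hasn't been studied systematically, but checking is cheap.

Once Pelota's channel loop is placed, I'll try the nucleotide in any compact remainder before borrowing yeast Hbs1's N-terminal domain, whose contact these mammalian maps lack. If it fits, I'll record a probable artifact of reconstitution in 0.5 mM GMPPCP and base no mechanism on it.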